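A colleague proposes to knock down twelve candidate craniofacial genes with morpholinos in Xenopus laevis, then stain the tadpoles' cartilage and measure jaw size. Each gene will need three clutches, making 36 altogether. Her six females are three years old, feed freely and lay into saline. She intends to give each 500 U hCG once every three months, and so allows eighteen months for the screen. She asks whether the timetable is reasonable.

The timetable is workable, but egg collection could take little more than half as long. It overlooks the fact that a rested female, induced again after a week, produces roughly another full clutch.

She should seek ethical approval for 500 U on days zero and seven, followed by the normal three months off. That gives 36 clutches in three cycles. The application should mention the extra procedure and the higher second corticosterone peak, which is gone by the next cycle.

Morpholino work needs cleaving embryos, and second clutches average only about two-thirds of the first week's cleavage proportion. The link to re-induction is doubtful enough to warrant her own check: several sessions with re-induced and rested females side by side, one sperm preparation, and separate counts for each clutch. If there is a deficit, inseminating 1.5 times as many eggs is a reasonable but unvalidated first response. Normal later development cannot be taken for granted, so each knockdown needs sibling controls.

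I recommend rewriting the timetable around two inductions per cycle.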